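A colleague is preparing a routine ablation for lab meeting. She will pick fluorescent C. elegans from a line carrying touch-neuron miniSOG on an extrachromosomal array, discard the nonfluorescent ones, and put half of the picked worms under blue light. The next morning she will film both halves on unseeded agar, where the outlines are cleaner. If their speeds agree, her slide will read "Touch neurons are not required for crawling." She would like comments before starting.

Every worm she plans to film carries the array, and the ones she is discarding are controls she needs. MiniSOG in touch neurons can make worms crawl poorly even when they are kept dark, in which case her halves could agree because neither is healthy. One strain is the basis for this, and other labs' results are mixed, so she should find out how hers behaves.

The bare agar is a second problem. Touch-insensitive hermaphrodites are slower than wild type on food, but the gap narrows greatly without it.

I would have her keep the nonfluorescent siblings, add wild type to catch a background defect, and add mec-4 mutants as a positive control. She should grow these and the dark carriers at 20 °C on OP50-seeded NGM and use young adult hermaphrodites. After the plates rest for 30 minutes in an isolated chamber, she should film on food in red light, at 20 Hz for 15 minutes. Her speed comparison must allow for variation between plates. The mutants ought to be slow, and the assay needs fixing first if they aren't.

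Dark carriers that match both siblings and wild type clear her to ablate. She should treat carriers and noncarriers with 470 nm light at 1.7 mW/mm² for 4 minutes, hold them in the dark for about 18 hours, and track them with untreated siblings. A null then supports her slide, as long as light leaves the noncarriers unaffected.

Dark carriers that are slower than either call for another line or acute silencing. With ACR1 in touch neurons, green light slows crawling and red does not. She would give L4 larvae 16 hours on 0.1 mM all-trans retinal, then test 519 nm at 0.15 μW/mm² versus 629 nm at 0.11 μW/mm², including animals without retinal and without the driver.

My recommendation is to hold the slide and spend her first session on the four unilluminated groups, on food.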